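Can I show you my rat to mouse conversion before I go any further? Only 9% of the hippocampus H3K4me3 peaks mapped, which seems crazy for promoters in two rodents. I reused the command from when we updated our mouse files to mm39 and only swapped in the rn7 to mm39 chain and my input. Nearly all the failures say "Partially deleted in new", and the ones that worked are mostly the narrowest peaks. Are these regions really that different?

Almost certainly not. The likely culprit is liftOver's minMatch setting, which defaults to 0.95 and requires 95% of a peak's bases to map. That suits assembly updates, but ordinary rat and mouse indels push broad peaks below it. "Partially deleted in new" and the survival of narrow peaks both fit.

1. Rerun with a cross-species threshold: `liftOver -minMatch=0.1 peaks.bed rn7ToMm39.over.chain.gz mapped.bed unmapped.bed`. Try 0.5 too, as a stricter comparison. I'd expect most promoter peaks to map, which would confirm the cause. For narrowPeak or broadPeak input, add `-bedPlus=6`.
2. Leave `-multiple` off, and inspect or drop intervals whose length changes more than about twofold, since permissive mapping can span large insertions.
3. Give each peak a unique name, lift the results back with the mm39 to rn7 chain, and keep those overlapping their original position.

If recovery stays poor, confirm that the peaks were really called on rn7, since rn6 coordinates can fail or silently land in the wrong place. For stubborn broad peaks, lift a 200 to 500 bp window around the summit instead.

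Finally, check that the mapped peaks sit at the promoters of orthologous mouse genes. Mapping establishes corresponding sequence, so you will need mouse H3K4me3 data to say that the mark itself is conserved.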